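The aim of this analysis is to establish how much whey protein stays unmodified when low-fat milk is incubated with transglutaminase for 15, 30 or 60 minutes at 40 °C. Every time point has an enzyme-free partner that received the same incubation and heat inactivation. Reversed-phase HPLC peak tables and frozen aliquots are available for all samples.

A hasty analysis would score undiminished whey peaks as complete survival. Yet these peaks can rise as monomers are consumed, most likely because cross-linked material shares their retention times.

We will therefore base our conclusion on non-reducing SDS-PAGE of every pair, loaded at equal milk volumes. Using calibrated densitometry, we will calculate survival as treated monomer divided by partner monomer. Fading bands will count as modification even where peaks are stable. Because the HPLC bias has not been quantified, we will apply no correction factor. If the gels are too imprecise, preservation will remain unconfirmed.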